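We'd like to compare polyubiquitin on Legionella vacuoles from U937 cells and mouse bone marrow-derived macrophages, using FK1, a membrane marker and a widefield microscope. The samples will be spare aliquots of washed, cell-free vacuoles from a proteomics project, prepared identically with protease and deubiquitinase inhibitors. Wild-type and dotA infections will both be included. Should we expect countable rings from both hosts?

Yes, you should, though comparing visible outlines between cell types can mislead when the probe also fills the space around them. In whole cells, FK1 stains cytosolic polyubiquitin, and enough of that can hide a ring and make a host seem to recruit poorly. Labs have had conflicting experiences of this with U937, although intact cells of both your types usually give about 55–80% positive.

For that to happen, there must be cytosol around the vacuole when you image it, and yours will have been washed away. Neither host can be penalized by it, so no correction or additional preparation is called for.

Spin the aliquots onto coated coverslips, fix and stain as usual. Pick vacuoles by the membrane marker, check that your wild-type samples show rings that the dotA samples largely lack, and count at least 100 per replicate against the dotA cutoff.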